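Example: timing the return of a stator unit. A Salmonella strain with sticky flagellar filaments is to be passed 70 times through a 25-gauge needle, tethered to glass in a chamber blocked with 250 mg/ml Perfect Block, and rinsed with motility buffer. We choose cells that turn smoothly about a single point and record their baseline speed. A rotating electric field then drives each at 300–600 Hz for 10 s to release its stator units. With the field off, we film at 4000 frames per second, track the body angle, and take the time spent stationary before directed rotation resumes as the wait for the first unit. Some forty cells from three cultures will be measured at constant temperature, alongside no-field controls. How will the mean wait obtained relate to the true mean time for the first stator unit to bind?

If the mean wait proved wrong despite normal no-field controls, the fault would have to lie in the stopped state, which those controls never enter. The leading candidate is adhesion. A body that is no longer driven might stick to the glass, so that a single stator unit binds but cannot move it, and the recorded wait includes the time to break free or recruit more units.

To matter, such sticking would have to last seconds in a substantial share of cells. Here the filaments are sheared short, the glass is heavily blocked, and the chosen cells turn smoothly about one point, all of which make it unlikely. The recording also reveals it, because a free body without stators wanders in angle by roughly tens of degrees over a second, whereas a stuck one barely moves.

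A second candidate is a delay between binding and detectable rotation. One unit drives a tethered cell at roughly a revolution per second, which outruns rotational diffusion within a fraction of a second. That is small against waits likely to be seconds to tens of seconds. A unit that touches and leaves without producing torque is invisible, so binding here means productive engagement.

The third is incomplete release. A motor retaining a unit would turn as soon as the field stopped, so it would be recognisable and should not be entered as a zero wait. Motors emptied before the field ends cause no bias, provided that binding afterwards occurs at a steady rate.

The measured mean should therefore closely approximate the true mean time for the first functional unit to bind, with only a slight overestimate from detection lag. For roughly exponential waits, forty cells give a standard error of about 16%, which probably exceeds these biases, provided filming continues long enough to capture the slowest restarts.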